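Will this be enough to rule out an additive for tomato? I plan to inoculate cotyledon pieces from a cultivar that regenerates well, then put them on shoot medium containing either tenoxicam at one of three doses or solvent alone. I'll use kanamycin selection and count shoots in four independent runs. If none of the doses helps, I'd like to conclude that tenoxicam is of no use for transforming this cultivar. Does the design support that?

Shoot counts after inoculation can depend on the stage at which an additive is supplied, including the days before the explants are cut. Your design varies the dose at just one stage, so it could only support a conclusion about tenoxicam in shoot medium.

The known example is Chinese cabbage L68, inoculated with GV3101 and grown without selection. Seedlings germinated on 50 µM tenoxicam yield about 40% more shoots, but the same concentration is ineffective during co-cultivation or shoot induction. That benefit may not extend to tomato or to kanamycin selection, so treat it as something your design could miss.

Add a group germinated on 50 µM tenoxicam, using the cabbage exposure of 4–5 days as a starting point, and keep its later media free of the compound. Give it a matching solvent control, and inoculate and select both alike. Record total and confirmed transgenic shoots by source explant, so that several shoots from one event don't inflate your result.

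Run that comparison before writing the compound off, and use it if it gives you more independent transgenic shoots.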